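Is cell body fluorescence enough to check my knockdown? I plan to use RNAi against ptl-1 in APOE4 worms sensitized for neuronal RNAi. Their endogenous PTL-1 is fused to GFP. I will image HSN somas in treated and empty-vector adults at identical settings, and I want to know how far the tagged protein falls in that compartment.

Yes. Soma brightness misleads when it stands in for HSN health, because deleting ptl-1 alone dims a cell-labeling reporter without increasing internal hatching. A question about protection would call for scoring axon path and classical degeneration, then checking them against hatching in fertile animals.

Your GFP is attached to PTL-1 itself, so its brightness measures the very protein you want to quantify. Go ahead as usual: outline each soma, subtract background, avoid saturated pixels, and report the treated intensity as a fraction of the empty-vector value.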